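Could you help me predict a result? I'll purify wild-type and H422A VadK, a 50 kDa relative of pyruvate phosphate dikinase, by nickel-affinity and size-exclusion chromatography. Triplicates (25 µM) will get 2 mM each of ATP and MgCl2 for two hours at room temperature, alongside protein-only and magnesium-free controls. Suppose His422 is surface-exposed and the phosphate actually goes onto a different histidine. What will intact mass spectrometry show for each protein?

Replacing histidine with alanine lowers the protein mass by about 66 Da, while one phosphate adds 80 Da. Both shifts are readily resolved at 50 kDa by electrospray, although intact mass does not locate the phosphate. ATP is in eightyfold excess over protein, so it should not run out.

The first question is whether H422A could lose phosphorylation even though the acceptor remains. That would require His422 to support folding, catalysis or a phosphate relay. An exposed residue usually tolerates alanine without unfolding, and size exclusion would reveal gross aggregation. Exposure does not exclude a catalytic role, but nothing given establishes one, so retained activity is the likelier outcome.

The second is that phosphohistidine is acid-labile. Prolonged standing in formic acid or a hot column could erase the signal, but a quick, cool separation or neutral ammonium acetate should preserve enough to detect. Any loss should affect both proteins similarly, lowering apparent occupancy without creating a mutant-specific defect.

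Both proteins should therefore show a +80 Da species after incubation with ATP and magnesium, probably alongside some unmodified protein. If unmodified wild type has mass M, its peaks will be M and M + 80, while H422A will give M − 66 and M + 14, with broadly similar phosphorylated fractions. Protein-only and magnesium-free controls should remain at M and M − 66 respectively, apart from any phosphate carried through purification. That pattern would show that His422 is dispensable for autophosphorylation, leaving the true acceptor to be identified by peptide mapping or further mutants.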